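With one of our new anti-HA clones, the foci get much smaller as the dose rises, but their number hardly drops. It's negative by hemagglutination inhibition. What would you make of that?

It most likely blocks spread rather than entry. That fits a stalk antibody, or one binding the head away from the receptor site, that hinders release or HA cleavage. Assuming it's in your overlay, I'd check it this way:

- Compare antibody present only before and during adsorption, only afterward, and throughout. Shrinkage with late addition alone confirms an effect on spread. If that matches continuous exposure, preincubation is dispensable for this clone.
- Compete it against a known stalk antibody, such as CR6261 for group 1 HA, to locate the epitope.
- Test for steric neuraminidase inhibition by ELLA on whole virus. If that's negative, look for blocked trypsin cleavage of HA0 by western blot.

Keep antibody in the overlay, and quantify potency by focus area, multicycle virus yield, or foci above a preset size such as five cells. Counting every spot misses blocked spread and will undersell this clone. Include an isotype control at the top dose to exclude buffer effects.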